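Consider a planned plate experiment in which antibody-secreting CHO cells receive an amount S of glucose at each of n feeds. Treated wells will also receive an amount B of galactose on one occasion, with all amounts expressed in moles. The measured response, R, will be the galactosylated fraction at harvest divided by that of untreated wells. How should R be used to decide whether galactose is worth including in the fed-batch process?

Start from what the cells receive. Across those feeds, the supplied ratio of galactose to glucose is B/(nS). R describes only that ratio, dose and timing. A value near 1 cannot exclude galactose, which can do little as a bolus yet work when it displaces much of the glucose.

Now hold each feed's total at S, giving fS of galactose and (1 − f)S of glucose. The ratio becomes f/(1 − f), and the cumulative dose becomes nfS. At f = 0.833, the ratio is about five to one. Test that fraction and successive halvings.

Ratio, dose and timing have all changed, and which one matters is unknown. To isolate the effect of lowering glucose, add wells receiving fS of galactose on the same schedule with the full S of glucose.

The evidence for the contrast is thin and laboratories' results disagree, so replicate all these regimens in one run with your own cells, recording titer and residual glucose. Retain the bolus if it raises R usefully. Otherwise, take the smallest useful f with acceptable titer, and reject galactose for these conditions only if every regimen fails.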